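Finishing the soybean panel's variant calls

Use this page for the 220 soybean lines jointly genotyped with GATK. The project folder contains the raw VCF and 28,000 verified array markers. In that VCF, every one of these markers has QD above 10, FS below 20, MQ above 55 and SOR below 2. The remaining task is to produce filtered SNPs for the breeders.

1. Use the whole marker list. Array markers need pruning when they are poorly called in the cohort's own reads, because they then mislead the model and depress the tranche cutoff. Here, none fails QD < 2, FS > 60, MQ < 40 or SOR > 3, so there is nothing to remove.
2. Run VariantRecalibrator on the raw calls with these markers as training and truth, since they already represent well-measured sites.
3. Apply the usual 99.9% tranche and continue to routine quality checks, because sound calls are setting the threshold.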